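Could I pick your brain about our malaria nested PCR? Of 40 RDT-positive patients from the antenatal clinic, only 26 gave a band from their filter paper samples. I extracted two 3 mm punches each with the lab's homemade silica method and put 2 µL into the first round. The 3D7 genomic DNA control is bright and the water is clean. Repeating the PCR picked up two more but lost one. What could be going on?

Most likely you have too little template, since results that flip on repeat are typical near the detection limit. Antenatal infections are often low density, and 2 µL of eluate represents a fraction of a microlitre of blood. Try four to six punches, lyse for an hour at 60 °C with shaking, elute in 50 µL and run 5 µL in duplicate.

Poor recovery or inhibition comes next, and purified 3D7 tests neither. Spike a few negative eluates with dilute 3D7. If that fails, add a wash and dry the silica thoroughly. If it amplifies, extract spots of known low parasitaemia, comparing with Chelex if recovery looks poor. If your lab's method leaves punches in hot guanidine overnight, compare that with one hour, as long lysis can lose scarce parasite DNA even when human DNA extracts well.

Some negatives may be real, because HRP2 persists for weeks after treatment, so check drug histories, including IPTp. Retest the remainder by varATS qPCR if you can.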